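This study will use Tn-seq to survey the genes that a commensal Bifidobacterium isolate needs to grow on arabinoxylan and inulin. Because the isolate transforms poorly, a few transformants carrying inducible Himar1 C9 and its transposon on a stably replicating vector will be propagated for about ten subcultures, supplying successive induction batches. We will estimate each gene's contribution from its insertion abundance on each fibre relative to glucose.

The first analysis will decide whether the construct can sustain production. Recovery of transformants is insufficient evidence, because in one or more Chlamydia trachomatis strains, uninduced cells with C9 and its transposon on a replicating vector die out under continued selection. We do not know whether our isolate shares this sensitivity.

Three independent transformants and a healthy empty-vector control will undergo ten subcultures without inducer. Selection will target the backbone, since the transposon marker can outlast the plasmid. We will plot dilution-corrected colony counts against subculture number.

If the lines track the control, we will retain C9 and compare distinct chromosomal insertions in induced and uninduced samples at equal read depth. If they decline while the control expands, we will try E137K with combined promoter and riboswitch control. Its success is established only in Chlamydia, so it will face both tests, and a further decline will prompt a weaker enzyme.

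The fibre comparisons will use libraries from the most active construct that lasts all ten subcultures and shows added insertions after induction.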